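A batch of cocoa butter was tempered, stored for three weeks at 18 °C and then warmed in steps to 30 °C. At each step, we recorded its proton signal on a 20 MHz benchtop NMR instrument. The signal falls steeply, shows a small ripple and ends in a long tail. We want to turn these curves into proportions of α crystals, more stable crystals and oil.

The usual fit assigns one Gaussian to α, one damped sinc to β/β′ and one term to liquid. It can label a quarter of the signal α when none exists.

To see why, start with dipolar coupling. A roughly Gaussian spectrum, as in α, transforms into a Gaussian decay. The broader, flatter β/β′ spectrum resembles a blurred rectangle, which transforms into a damped sinc. Real crystals probably depart from any single rectangle, leaving a remainder that a free Gaussian absorbs.

Signals add, so give that remainder its own terms and confine α:

- α is exp[−½(t/T)²], with T restricted to 11–13 µs.
- β/β′ combines exp[−½(Bt)²]·sin(At)/(At), with A spanning 0.145–0.190 rad/µs, and exponentials spanning 17–45 µs.
- Semisolid exponentials span 50 µs–2 ms.
- Liquid exponentials span 2 ms–1.2 s.

Slow terms look alike early on, so follow 100 µs of free induction decay with CPMG echoes. Fix B by minimising a well-tempered sample's residuals, expecting 0.060–0.067 µs⁻¹. Fit gridded amplitudes by non-negative least squares, then divide class sums by the total. These fractions are semi-quantitative and need diffraction checks.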